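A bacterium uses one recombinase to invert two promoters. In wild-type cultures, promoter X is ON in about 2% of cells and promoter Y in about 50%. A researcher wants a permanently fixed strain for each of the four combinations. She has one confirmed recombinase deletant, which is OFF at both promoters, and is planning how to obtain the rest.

A deletant keeps the orientations its ancestor had when the recombinase disappeared, so collections of deletants mostly reproduce the common states.

**Question 1. Why is collecting more deletants inefficient?**

Answer: If the promoters are independent, each X-ON combination has frequency p = 0.02 × 0.5 = 0.01. Finding a given one with 95% probability requires ln(0.05)/ln(1 − p), or about 300, independent clones. Siblings from one integrant may vary even less.

**Question 2. How can her existing mutant supply the whole set?**

Answer: She expresses the recombinase in it from a replicating plasmid, which restarts inversion and can lift the bias against X-ON. Once the population is well mixed, she withdraws selection, isolates antibiotic-sensitive colonies and types them. Each cured cell is fixed again. If a combination now makes up 10%, about 30 colonies suffice.

**Question 3. What must she verify?**

Answer: Evidence for bias removal is narrow, so before curing she checks by PCR that X and Y each show both orientations strongly. Afterward, isolates must lack the plasmid and recombinase gene and hold their orientations through passage.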